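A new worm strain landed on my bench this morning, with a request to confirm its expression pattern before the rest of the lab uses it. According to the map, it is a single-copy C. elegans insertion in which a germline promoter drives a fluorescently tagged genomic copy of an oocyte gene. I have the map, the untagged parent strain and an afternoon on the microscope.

If I trusted the promoter, I would inspect only the gonad. But a genomic copy brings introns, whose possible GATA-factor sites might add intestinal expression. Nobody can give me reliable odds, so I will examine entire animals, with long exposures too. Before blaming gut granules for any glow, I will image age-matched parents identically and subtract their average gut brightness. A remainder beyond their normal spread, seen only in the tag's channel and again in a separate insertion, probably means that the fusion is in the intestine as well.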